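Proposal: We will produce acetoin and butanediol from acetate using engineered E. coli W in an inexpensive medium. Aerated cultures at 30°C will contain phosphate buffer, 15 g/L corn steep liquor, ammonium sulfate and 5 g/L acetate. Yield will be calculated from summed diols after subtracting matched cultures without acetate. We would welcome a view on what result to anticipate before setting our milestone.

Review: The substrate is going into a crude mixture that may already hold its equivalent. In such designs the control reads high and the addition makes little difference, however useful it could be alone. Tobacco lysate, for instance, can build an unnatural amino acid into protein without the enzyme supplied for that purpose, probably by using enzymes of its own.

Corn steep liquor brings lactate and amino acids that could feed your pathway. Yeast extract is known to support growth while leaving almost no diol attributable to acetate. I suspect the liquor will do likewise, and your matched cultures should tell you. A net yield near zero could then sink a workable project.

Your subtraction is sound, but it only measures the shortfall. Please base the milestone on defined mineral medium with vitamins and about 0.9 g/L aspartate, added once at inoculation. I would also use an ldhA adhE double mutant, whose advantage holds under aeration. Retain the acetate-free cultures, and budget for a net flask yield near 0.05 g per gram of acetate consumed.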